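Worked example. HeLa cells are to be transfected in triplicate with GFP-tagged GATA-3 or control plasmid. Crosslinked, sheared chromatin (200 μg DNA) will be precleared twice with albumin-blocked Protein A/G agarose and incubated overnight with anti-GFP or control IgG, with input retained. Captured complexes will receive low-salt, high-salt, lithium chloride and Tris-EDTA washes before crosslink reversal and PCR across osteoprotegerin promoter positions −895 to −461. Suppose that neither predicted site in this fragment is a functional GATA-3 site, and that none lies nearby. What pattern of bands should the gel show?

The gel should show a clear band of about 435 bp in the input lanes from both transfections. The anti-GFP and IgG lanes should be blank or similarly faint, with no reproducible enrichment in the GFP-GATA-3 sample.

Input amplifies because it contains the promoter regardless of what is bound there. Recovery above background requires the tagged protein to be crosslinked to chromatin carrying the amplified sequence. Sheared fragments usually span several hundred base pairs, so a neighbouring site could bring this region down, but none is present here. A predicted motif that goes unoccupied gives the antibody nothing to capture.

Some chromatin always sticks to beads and antibodies, and enough PCR cycles can reveal it. However, blocking, two preclearing steps and the salt and lithium chloride washes keep this carryover low, and it affects the IgG and control-plasmid samples too. A trace band shared by those lanes is therefore background, and all three replicates should give strong bands only from input.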